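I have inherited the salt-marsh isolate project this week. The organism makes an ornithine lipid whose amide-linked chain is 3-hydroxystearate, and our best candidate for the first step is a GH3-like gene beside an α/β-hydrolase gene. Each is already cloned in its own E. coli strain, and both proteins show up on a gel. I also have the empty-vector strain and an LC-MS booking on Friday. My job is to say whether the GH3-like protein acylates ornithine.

My first instinct is to extract induced cells, but a blank would settle nothing. Enzymes of this kind can be active and still make nothing detectable in E. coli. Perhaps free fatty acid is too scarce, though that is unproven, and anything I feed is liable to become acyl-CoA. I will start with lysate and supply the substrates myself.

I also mustn't order only 3-hydroxystearate. A hydroxy acid can give a barely visible signal where a plain acid gives a strong one, whatever the mature lipid carries. Palmitate gets its own tubes.

1. I will make cell-free extracts of all three strains at about 1.5 mg/mL protein.
2. For each acid, I will dry 10 µL of a 200 mM stock with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes.
3. I will bring each to 200 µL, containing 100 µL candidate or vector extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. That ornithine level is an untested guess.
4. After 30–60 minutes at 30°C, I will add 500 µL methanol and 250 µL chloroform, finish the Bligh–Dyer extraction and pool several replicate organic phases.
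5. I will search for a neutral mass of acid plus ornithine minus 18.011. For palmitate, the ions are [M−H]⁻ 369.312 and [M+H]⁺ 371.327. In the hydroxy tubes I will also seek diacylated lipid, as host enzymes seem to add some second chain.

I will believe a peak that is missing from the vector control and collapses when I omit ATP, magnesium or fatty acid. Then I can vary chain length and amino acid, and add the hydrolase lysate to a hydroxy acid reaction, where mature lipid should dominate if the pair completes the pathway. A deletion in the isolate would confirm it.

This recipe derives from a single enzyme, so mine may prefer something else. Running both acids will check that.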